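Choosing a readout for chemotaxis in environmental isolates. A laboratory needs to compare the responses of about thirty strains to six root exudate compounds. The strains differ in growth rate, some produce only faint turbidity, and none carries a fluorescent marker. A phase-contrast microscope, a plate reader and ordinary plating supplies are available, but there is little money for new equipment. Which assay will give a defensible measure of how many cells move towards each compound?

Use a capillary assay with viable counts. It measures cell accumulation directly, needs no label or visible turbidity, and is short enough that growth differences matter little.

- Gently wash motile, exponential-phase cells into 10 mM potassium phosphate, pH 7, with 0.1 mM EDTA, at an OD600 of about 0.05. Confirm swimming by phase contrast and plate the starting suspension.
- Fill 1 µL capillaries, sealed at one end, with compound in the same buffer, matching the pH. Screen at 1 mM, then try 0.01 to 10 mM, since one concentration can miss a response.
- Dip them into 200 µL of cells in a 96-well plate for 30 minutes. Rinse the outsides, expel, dilute and spot plate.
- Run triplicates on three separate days, including buffer alone and 0.1% casamino acids as a positive control for each strain.

Report both cells per capillary and the ratio to that strain's buffer control, which helps correct for motility differences. A reproducible ratio above two is a common threshold. Pilot three strains to find countable dilutions, then work in batches.

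If capillaries prove fiddly, 1 mL syringes with fine needles work similarly. For isolates that plate poorly, count the contents in a counting chamber. Soft agar rings are useful as supporting evidence, but they confound chemotaxis with growth and metabolism.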